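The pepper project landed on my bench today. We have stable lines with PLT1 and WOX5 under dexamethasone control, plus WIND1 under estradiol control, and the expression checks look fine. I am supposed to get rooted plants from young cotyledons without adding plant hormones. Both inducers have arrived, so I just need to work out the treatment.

Anyone's first instinct would be dexamethasone plates. In comparable tomato lines, though, those give masses of permanently globular structures, whereas local delivery gives a few embryos that can mature. Local delivery works in pepper too. I'll load alginate beads with 10 µM dexamethasone, co-induce WIND1 using 1 µM estradiol, and rest the beads on top of cotyledons lying on dexamethasone-free medium. Embryos should emerge in two to four weeks, and cotyledonary ones will move on without inducers. Efficiency is unmeasured, so I'll tally rooted plants per explant before scaling up.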